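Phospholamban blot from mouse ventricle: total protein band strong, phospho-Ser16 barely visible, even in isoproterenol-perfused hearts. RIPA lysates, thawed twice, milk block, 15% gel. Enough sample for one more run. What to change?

My best bet is phosphate loss in the lysate, with milk possibly weakening detection further. Strong total phospholamban suggests the gel and transfer are fine.

1. Use fresh frozen tissue if any remains, homogenized cold with phosphatase inhibitors, such as 50 mM sodium fluoride plus a serine/threonine cocktail. Orthovanadate alone won't protect Ser16. Otherwise, thaw the lysate on ice with inhibitors and add sample buffer promptly, though lost phosphate won't return.
2. Block and dilute the antibody in 3 to 5% BSA in TBST. Use fresh primary overnight at 4 °C and a sensitive substrate.
3. Probe for phospho-Ser16 first, since stripping can cost signal. Measure total afterwards or on duplicate lanes.
4. Keep both the monomer region, around 6 kDa, and the pentamer, around 25 kDa, on 0.2 µm PVDF. Heat all samples identically, since boiling shifts pentamer toward monomer.

Before committing your last sample, test these conditions on a fresh positive control, such as myocytes given 100 nM isoproterenol for five minutes and lysed straight into SDS sample buffer. If that's blank, replace the antibody.

On the final blot, probe a spare lane for phospho-troponin I Ser23/24 if you can. If that's weak too, suspect handling or failed stimulation, and collect new hearts, snap-frozen at the peak of the isoproterenol response.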